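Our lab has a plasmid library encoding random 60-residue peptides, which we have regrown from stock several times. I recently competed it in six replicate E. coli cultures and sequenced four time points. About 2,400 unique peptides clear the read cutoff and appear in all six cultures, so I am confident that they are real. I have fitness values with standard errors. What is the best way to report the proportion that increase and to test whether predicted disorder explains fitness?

The repeated regrowth of your stock matters here. Each round lets abundant clones accumulate mutant descendants, which then seed all six cultures. These variants are real and reproducible, but they are not independent random peptides. One such family can occupy something like a fifth of a dataset, pulling the proportion toward its own outcome, narrowing the interval unjustifiably and dominating the disorder slope. Typical family sizes are poorly known, so you need to look at your own.

Start with all pairwise Hamming distances, meaning the numbers of mismatched residues, and include changes in the constant flanks. Switch to edit distance for unequal lengths. Draw a histogram. With L random positions and residue frequencies p, unrelated pairs center on L(1 − Σp²), or roughly 56 of your 60 positions. Pairs near zero essentially never occur by chance.

Next, join any two peptides within a cutoff distance and call each connected group a family. This is single-linkage clustering. Vary the cutoff and settle on a plateau where the groups stop changing. Without a plateau, examine the alignments and show how the answer depends on the cutoff. List the family sizes and the apparent hits in each large family. If you find only singletons, counting sequences is fine.

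Otherwise, take the most precisely measured member of each family, the one with the largest w = 1/SE², regardless of its fitness. With k significantly increasing representatives among F families, report k/F, a binomial interval using F, and both the sequence and family totals.

For disorder, fit a mixed model with family as a random effect. Obtain R² from a regression on family means, calculated as Σwx/Σw and weighted by Σw. Refit with representatives alone, because numerous singletons cause shrinkage of the mixed model's residuals.

Finally, say that the proportion applies to detectable families. Regrowth and the read cutoff probably removed harmful peptides, and even an inert peptide can increase by outgrowing the pool average.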